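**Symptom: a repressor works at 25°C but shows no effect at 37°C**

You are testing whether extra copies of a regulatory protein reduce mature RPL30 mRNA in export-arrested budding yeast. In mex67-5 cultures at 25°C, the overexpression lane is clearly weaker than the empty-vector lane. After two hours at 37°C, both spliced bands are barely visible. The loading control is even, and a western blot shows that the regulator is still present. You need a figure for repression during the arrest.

Most people first load more RNA or raise expression of the regulator. Neither addresses the likely cause, which is that the nuclear exosome is degrading trapped transcript in both cultures, leaving little further decrease to see.

**Remedy.** Move both plasmids into mex67-5 rrp6Δ to stabilise the retained RNA. Run wild type and the single mutants alongside it.

Then reset the harvest time by sampling empty-vector cells between 15 and 120 minutes. About an hour is a starting guess. Old cytoplasmic mRNA must have mostly decayed, yet the spliced band must be strong enough to reveal a severalfold reduction. Heat transiently represses ribosomal protein genes, and long incubations can deplete the transcript even without Rrp6.

Normalise spliced bands to SCR1, calculate 1 − (regulator/empty vector) for matched samples, and compare with the preshift result.

**Verification.** This remedy has limited support and has not worked uniformly across labs. Confirm nuclear retention by in situ hybridisation, and look for a control band that recovers with the deletion and weakens with overexpression. A persistently faint control is inconclusive and may implicate another nuclease, such as Rat1.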